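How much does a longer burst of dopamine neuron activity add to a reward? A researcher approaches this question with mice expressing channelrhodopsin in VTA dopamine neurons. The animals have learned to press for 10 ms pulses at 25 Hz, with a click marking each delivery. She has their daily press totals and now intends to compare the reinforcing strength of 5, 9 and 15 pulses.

The decisive choice is how soon the lever works again. If it re-arms immediately, all three trains may sustain pressing near the animal's physical limit. A train's invigorating effect can fade within about a second, so a brief pause can reveal which trains carry responding across a gap.

Begin with stable performance under immediate re-arming, and remove the click, which could sustain pressing itself. Then introduce a 1 s lockout measured from the end of each train. Presses during stimulation and during the lockout earn nothing and are tallied separately.

Devote each session to one train length, running 10-minute blocks at 0, 1, 3, 10 and finally 0 s. Renewed pressing at the end weighs against fatigue. Use the second half of each block, take square roots of the press counts, and test whether train length and lockout interact within subjects. Counting rewards is less sensitive, since the schedule limits them.

Treat 1 s as a starting value, because it rests on little evidence and laboratories differ. In some mice, a 3 s wait cuts pressing to roughly a third even for long trains, whereas gradually trained rats can work through 20 s intervals. Lengthen the pause slightly if a pilot leaves every train near baseline, and shorten it if responding all but disappears. Recalibrate whenever expression, light power, cues, target or species changes.

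Next, examine availability. A train lasts D = (pulses − 1)/frequency + pulse width, here 0.17, 0.33 or 0.57 s. Five minutes holds about 300/(D + lockout) trains, or 256, 226 and 191 at 1 s. Weak responding for short trains therefore cannot reflect fewer opportunities. Verify also that longer trains keep their lead when presses during stimulation are omitted.

Finally, pilot moderate press requirements. Fifteen presses per reward can nearly extinguish responding for light in mice that would readily work that hard for food. Random ratios of 5–10 can nevertheless distinguish 50 Hz from 20 Hz in rats, though their usefulness for train duration needs checking.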